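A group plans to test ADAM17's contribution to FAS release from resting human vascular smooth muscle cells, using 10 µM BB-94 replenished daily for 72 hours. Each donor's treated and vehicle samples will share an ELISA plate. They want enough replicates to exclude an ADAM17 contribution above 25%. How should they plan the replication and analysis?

Model answer: Variation between plates is a natural concern, but paired samples are read together.

The calculation assumes that a treatment's effect equals its target's contribution. Wherever a treatment leaves target-dependent activity running, the estimate is biased low, and replication merely narrows the interval around the wrong value.

BB-94, like GM6001, only weakly reduces multi-day FAS shedding in these cells, despite substantial dependence on ADAM17. The cause is unknown. A large experiment could therefore confidently exclude a contribution that exists.

No number of inhibitor replicates can rule out ADAM17, so the group should size the experiment around stable knockdown. They need two independent shRNAs, at least three biological replicates and two isolates, with more replicates if variability demands. They should estimate 1 − (knockdown ÷ non-targeting control) from FAS per cell, and compare TIMP-3 overexpression with TIMP-1 and TIMP-2 as supporting evidence. Exclusion requires strong depletion at the start and end of collection, and an upper confidence limit below 25% for both shRNAs.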